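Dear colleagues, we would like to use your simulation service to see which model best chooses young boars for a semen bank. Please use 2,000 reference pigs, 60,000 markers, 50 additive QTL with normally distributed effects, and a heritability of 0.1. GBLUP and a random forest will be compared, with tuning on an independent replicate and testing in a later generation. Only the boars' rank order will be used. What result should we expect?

Thank you for the request. Many people would fear that overfitting will flatter the forest, but independent tuning and a later test generation protect the comparison.

Our expectation rests on how few things actually drive your outcome. Where a short list of causes lies buried in a long list of measurements, a learner that can narrow its attention has an opportunity. One that starts by giving every measurement equal standing performs much the same however short the list is.

In your design, several QTL will account for a large share of the genetic variance. The forest can favour their neighbouring markers, and GBLUP's common prior variance offers no similar benefit. This is the probable explanation, though it is not established. If you assumed that additivity guarantees a GBLUP victory, you might dismiss the better list of boars as an error.

Expect the forest to lead by a modest amount. At about 50 QTL it can outperform GBLUP, and having just 2,000 records at low heritability strengthens its prospects, although your marker panel and linkage disequilibrium could shift the outcome. We suggest 20 replicates shared by both models, reporting paired differences in correlation with true breeding values and their standard errors. Please also order runs at 100 and 5,000 QTL before applying the result to other traits. The lead should disappear at 100, and by 5,000 the forest should have lost roughly 0.1 in accuracy while GBLUP remains near its starting level.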